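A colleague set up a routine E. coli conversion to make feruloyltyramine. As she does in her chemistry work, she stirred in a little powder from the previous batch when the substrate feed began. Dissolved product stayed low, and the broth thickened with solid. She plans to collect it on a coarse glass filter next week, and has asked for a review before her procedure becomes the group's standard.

Seeding is what most chemists would try first, but low dissolved product does not show that this broth will filter. Pure or crude seeds can cause clogging here, without preventing the temporary respiration drop or raising the titer. She should filter today, since more than two days of cold storage also impairs filtration. Next time, she should omit the powder, let the product supersaturate and nucleate unaided, and filter fresh. The evidence is limited, so she should compare filtration time and recovery between the two batches before fixing the procedure.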